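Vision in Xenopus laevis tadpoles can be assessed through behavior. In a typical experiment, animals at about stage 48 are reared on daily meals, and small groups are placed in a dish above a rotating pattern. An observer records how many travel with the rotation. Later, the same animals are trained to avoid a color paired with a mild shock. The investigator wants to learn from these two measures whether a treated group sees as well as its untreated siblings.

The daily meals are the detail to notice. A satiated tadpole often stays still, and a still animal has no direction to score. Calling it a failure understates vision, while excluding it shrinks the sample.

Therefore, withhold food from every group for about 24 hours before the pattern test. Tadpoles filter suspended food, so begin by moving them into clean medium, and skip all meals until testing ends.

Place three to five animals in a food-free 15 cm dish above triangles circling near the rim at about 18 degrees per second. After 15 minutes, score each as clockwise, counterclockwise or other. Reverse the rotation, score after another 15 minutes, and average the two following fractions. Include sighted controls and, if available, blind ones, which sometimes follow by chance.

Feed immediately afterward. Avoidance training requires the opposite state, with food directly before and throughout, because hungry tadpoles fail to learn.

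Both rules rest on practical experience, and the best fast length is unknown. Confirm in a pilot that most animals swim and remain healthy.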